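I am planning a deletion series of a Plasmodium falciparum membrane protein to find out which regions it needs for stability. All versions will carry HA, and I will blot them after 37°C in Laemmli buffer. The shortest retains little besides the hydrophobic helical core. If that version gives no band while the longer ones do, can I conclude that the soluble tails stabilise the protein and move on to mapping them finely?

Not yet, because that conclusion requires the core to be missing from the parasites, and you would only know it was missing from the blot. Very hydrophobic proteins in Plasmodium lysates can go undetected after 37°C treatment and give a band after room-temperature incubation, even when other multipass proteins behave. The support is hands-on experience with one P. knowlesi transporter rather than a matched comparison, so for your core, treat temperature as an open suspect.

Prepare fresh lysate with protease inhibitors and digest it with DNase I to cut the viscosity. Add one volume of 2X Laemmli buffer, then keep half at room temperature and half at 37°C, starting with 45 minutes. Load equal amounts on one gel with an untagged control, and search for weak bands, including below the calculated size.

If room temperature repeatedly recovers the core, the blank was a preparation effect, and you should compare the series under that condition. Order the fine-mapping constructs only once both halves are blank and checks of transfer, construct and immunofluorescence support real loss.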